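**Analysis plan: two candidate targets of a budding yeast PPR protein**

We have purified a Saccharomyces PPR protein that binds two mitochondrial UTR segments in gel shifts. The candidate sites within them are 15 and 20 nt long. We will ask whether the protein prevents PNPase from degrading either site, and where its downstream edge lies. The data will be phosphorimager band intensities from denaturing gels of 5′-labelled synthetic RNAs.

**Primary substrates.** Each RNA will terminate in a 3′ hydroxyl 0–1 nt beyond its site, with 0–2 nt upstream. We will not base the decision on a stall band from a flanked RNA, because a tail as short as 8 nt may let PNPase engage and degrade through the bound site. Each site will include its full native motif, even if that exceeds the one nucleotide per repeat predicted from annotation, since fungal repeats can go undetected.

**Starting conditions.** Trace RNA and about 1 µg protein will stand in 15 µL on ice for 20 minutes. Digestion will use 0.2 µg PNPase at 25°C for 30 minutes, with 2 mM each of phosphate and magnesium.

**Primary outcome.** We will divide full-length intensity with protein and enzyme by full-length intensity with protein only, thereby allowing for copurifying nucleases. No shorter band is expected.

**Decision rule.** Complete or partial survival will count as protection only if all three conditions hold:
- The RNA is degraded when BSA replaces the protein.
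- Survival increases across a protein titration.
- A nonbinding RNA matched for length and composition is unprotected.

No site will be rejected until the very RNA that failed has been examined by gel shift.

**Boundary analysis.** Separate RNAs with about 9 nt upstream and 12 nt downstream will be digested with yeast Dis3. Products should equal the 5′ flank plus the site plus 3–5 nt, giving 27–29 and 32–34 nt.

**Design check and limits.** The rationale is qualitative, derives from one protein and has mixed support from other groups. We will therefore also expose the tailed RNAs to PNPase. A stall would show that this protein is a sufficient barrier, whereas its absence will not overturn a positive primary result. Differences could reflect folding as well as displacement. Protection will be reported as binding in vitro, without any claim of stabilization in cells.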